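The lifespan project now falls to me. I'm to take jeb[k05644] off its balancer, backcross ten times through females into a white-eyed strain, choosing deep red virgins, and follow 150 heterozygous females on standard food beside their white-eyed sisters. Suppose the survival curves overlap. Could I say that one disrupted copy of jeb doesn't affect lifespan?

That claim assumes that a visible proxy stays attached to its target through ten rounds of selection. Where two separable things produce the proxy, always taking the strongest can eliminate the weaker, and a null result then says nothing about it.

In this stock, mini-white pigment can come from two insertions. The jeb allele is orange, and red belongs to a second one, also homozygous lethal. My rule could discard jeb and hide its modest lifespan extension. Nor would altered RNA vouch for the line: the wrong one has about a third more jeb transcript, unexplained, and true heterozygotes about a quarter less.

So I couldn't say it yet. I'll isolate every shade among age-matched females, let them breed, and genotype them across the transposon–jeb junction. Survival assays can begin when a positive line yields a single pigmented shade and passes that PCR again.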